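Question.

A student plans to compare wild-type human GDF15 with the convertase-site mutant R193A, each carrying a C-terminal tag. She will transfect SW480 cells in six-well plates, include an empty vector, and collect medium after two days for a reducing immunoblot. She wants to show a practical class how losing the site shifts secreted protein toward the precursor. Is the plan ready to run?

Model answer. The plan trusts a single substitution to stop a process, and such changes can leave enough activity to spoil a negative control. For that to happen here, the host must be able to cut the altered protein. Caco-2 cells can: they still make mature-sized GDF15 from R193A, possibly at a second convertase motif at residues 209–212. This is why a precursor needs scanning for backup sites, and a mutant needs validating in each new host.

Her host, however, is SW480, where this very mutation is known to work. She also samples the medium, where processing can be seen. She should go ahead as planned, expecting the mutant to shift signal from the mature band at 12–15 kDa to the precursor at 35–40 kDa.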